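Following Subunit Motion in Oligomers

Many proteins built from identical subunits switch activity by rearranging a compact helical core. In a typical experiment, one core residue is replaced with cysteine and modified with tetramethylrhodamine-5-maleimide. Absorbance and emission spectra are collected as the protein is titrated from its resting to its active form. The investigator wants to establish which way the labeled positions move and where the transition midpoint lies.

The important detail is the very short connection between dye and core. The H-dimer, which absorbs near 520 nm, requires both contact and parallel stacking. A rigid core can supply contact while preventing alignment, so the band may intensify when the core opens. Evidence for this reversal is slight and its mechanism tentative. Treat A520/A554 as an empirical indicator, calibrated with known states.

Separation is better judged from homo-FRET, which lowers anisotropy when dyes lie within a few nanometers. Titrate a sparse preparation (0.05–0.1 dye per subunit) alongside a heavy one (0.4–0.6). From the polarized intensities, obtain G = IHV/IHH and r = (IVV − G·IVH)/(IVV + 2G·IVH). An increase confined to the heavy preparation indicates separation, as long as mean lifetime is independent of labeling and titrant. This condition matters because quenched dyes have less time to depolarize.

Fit each readout to its own sigmoid, since the midpoints can differ. Prefer the anisotropy midpoint and compare it with activity measurements. Actual distances require a model that includes dimers and mixed labeling.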